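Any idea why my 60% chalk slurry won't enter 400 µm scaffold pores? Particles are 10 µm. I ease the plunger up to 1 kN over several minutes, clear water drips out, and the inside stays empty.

You are most likely pressing too slowly. The slow ramp probably gives water time to escape while the chalk packs into a cake on the scaffold face, and that cake then carries the load. Your pores are 40 times the particle size, which is ample, and more force will only pack the cake harder.

I'd try these changes in order, and the first may be all you need:

1. Push quickly. Load two to three times the pore volume and press at about 100 to 200 mm/min straight to your target force, so the stroke takes a few seconds. Check on a spare that the peak, including overshoot, stays below the scaffold's yield load. If it doesn't, keep the speed and lower the force limit or set a travel stop above the scaffold.

2. Check what your 60% means. By weight, it is about 36% by volume, which should be workable. By volume, it is close to jamming, so dilute it to 35 to 40%.

3. Disperse the chalk and slow its drainage. Try 0.3 to 0.5% sodium polyacrylate by dry chalk weight, then 0.5 to 1% methylcellulose or CMC by water weight, dissolved beforehand. Pass the mix through a sieve of about 100 µm, since lumps can block pores that single particles would pass.

4. Stop the water escaping only if it still cakes, since some drainage helps pack chalk around the struts. Seal the plunger and base with O-rings or PTFE tape, remove any filter, and fit the scaffold snugly. Leave a small vent beyond the scaffold so air can get out, and stop when slurry appears there, which should need far less than 1 kN.

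For a quick check, seal a scaffold into a cut-down syringe and give it a firm shove by hand. If cloudy slurry comes through, the slow ramp and drainage were the problem. If you still get clear water and a cake, work on the mix, and cut a scaffold open to check that the windows between pores aren't much smaller than 400 µm or skinned over.

If pressing remains awkward, submerge the scaffold in thinner slurry, pull a vacuum until the trapped air has bubbled out, and release it while still submerged. Repeat with drying between coats to build up the loading.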